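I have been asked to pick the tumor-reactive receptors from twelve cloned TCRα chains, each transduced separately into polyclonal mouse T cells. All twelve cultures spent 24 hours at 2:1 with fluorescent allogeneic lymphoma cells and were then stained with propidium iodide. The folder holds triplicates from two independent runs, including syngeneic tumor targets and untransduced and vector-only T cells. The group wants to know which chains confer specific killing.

Data like these arise when T cells damage target membranes and let the dye in, while the fluorescent label distinguishes dead tumor cells from dead lymphocytes.

Could any killers have been lost before this measurement? That happens when chains must first pass a proliferation test against tumor cells alone. T cells can kill a tumor without measurably dividing in response to it, so such a screen needs a parallel arm with splenocytes of the tumor's MHC haplotype. Here, however, all twelve chains went straight into the killing assay. Nothing was filtered out, and a splenocyte arm would have nothing to rescue.

I will analyze the files as they stand. For each well, I will divide dead fluorescent targets by all fluorescent targets. I will then compare groups by ANOVA with Tukey's correction, accounting for run, and check that the two runs agree. A chain makes my list if it kills the lymphoma significantly better than both T cell controls do and spares the syngeneic tumor.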